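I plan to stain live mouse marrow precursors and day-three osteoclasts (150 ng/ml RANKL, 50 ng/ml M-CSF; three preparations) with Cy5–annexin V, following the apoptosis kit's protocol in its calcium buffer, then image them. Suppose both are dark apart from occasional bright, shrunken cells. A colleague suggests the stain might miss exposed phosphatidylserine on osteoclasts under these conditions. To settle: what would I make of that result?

Annexin V binds phosphatidylserine in the outer leaflet whenever enough calcium is present. It recognises the lipid directly and needs no receptor, uptake or metabolism, so it works in much the same way across cell types. The kit buffer supplies the calcium, and live, intact cells keep the probe away from the inner leaflet.

Could it nevertheless be missing exposure on osteoclasts? That would require failed reagent, inadequate calcium, unsuitable imaging or something shielding the osteoclast surface. The bright, shrunken cells answer the first three: they look apoptotic, and they have stained in the same wells with the same buffer and settings. The upper membrane of a cultured osteoclast is open to the medium, and there is no good reason to think it excludes annexin. A general failure of the stain is therefore unlikely.

I would take the result at face value. Healthy precursors and day-three osteoclasts show no detectable phosphatidylserine exposure, and the occasional bright cells are the usual background of dying cells. As with any single time point, this describes the cells when stained and does not address brief, local exposure during an earlier fusion event.

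I will record the fraction of positive cells for each population in each of the three preparations, and show matched-exposure images with a bright, shrunken cell beside the dark, well-spread ones. The staining protocol can stay as it is.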